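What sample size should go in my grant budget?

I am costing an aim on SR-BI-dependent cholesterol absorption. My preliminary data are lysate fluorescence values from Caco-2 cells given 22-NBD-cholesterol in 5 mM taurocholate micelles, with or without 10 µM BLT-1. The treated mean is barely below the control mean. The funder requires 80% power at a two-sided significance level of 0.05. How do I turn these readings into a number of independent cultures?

Most people would put the pilot values straight into n ≈ 16 × (SD/difference)² per group. That will give you an enormous budget for chasing an effect that is probably absent with this probe. In your conditions, NBD fluorescence is expected to match vehicle, although the same treatment takes away more than 60% of 21-methylpyrenyl-cholesterol uptake.

Budget for a fresh pilot with both tracers. First compare 5 µM probe in lipid mixtures with 2 and 5 mM taurocholate for three hours. Look for roughly a tenfold or greater gain with pyrene and little gain with NBD. Then add BLT-1. If pyrene alone drops, put its difference and SD into the formula, switching to a t-based calculation when n is small. If both drop, see whether that persists without SR-BI. If neither does, check the inhibitor's activity and receptor expression.

Don't promise reviewers that NBD measures passive entry until you have also challenged it with ezetimibe and knockdown. It can respond to 50–100 µM ezetimibe in Caco-2 and to SR-BI knockout in mouse macrophages. The literature is sparse and inconsistent, so let your own pilot decide.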